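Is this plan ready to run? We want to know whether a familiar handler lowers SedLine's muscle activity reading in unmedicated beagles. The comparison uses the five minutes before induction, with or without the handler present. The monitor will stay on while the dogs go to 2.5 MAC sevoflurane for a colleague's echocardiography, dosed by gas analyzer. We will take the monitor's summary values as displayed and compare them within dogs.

Best answer: Part of your session combines automatic summaries with a signal that nearly disappears, and software can confuse such silence with faulty input. In dogs, SedLine sometimes reports heavy suppression as artifact despite an absence of movement, though low artifact doesn't rule suppression out. Anyone judging depth or discarding data from that period would need the raw trace, suppression ratio and muscle activity.

For this to distort a result, however, suppressed EEG has to fall within the period analyzed. Your five minutes end before any anesthetic is given. The monitor may well fill with flags during echocardiography, but those can't alter values already recorded from an awake dog.

Run it as planned. Average the displayed muscle activity over each five-minute window, and make your paired comparison.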